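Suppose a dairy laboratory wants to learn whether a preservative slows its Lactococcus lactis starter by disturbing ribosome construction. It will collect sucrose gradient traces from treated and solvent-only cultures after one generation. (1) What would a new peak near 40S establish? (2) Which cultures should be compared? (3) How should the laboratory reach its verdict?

(1) Different particles can sediment at the same position, so the peak is only a candidate precursor. Even vancomycin, a cell-wall drug, produces one there in E. coli at 15°C. That evidence covers one condition, and Lactococcus needs its own check.

(2) Compare preservative, solvent and a cell-wall antibiotic, early and after one untreated doubling, with drugs at equal multiples of their minimum inhibitory concentrations.

(3) Weigh those controls together with unprocessed rRNA, missing late proteins and maturation after washout. If position is the only evidence, withhold the assembly claim.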